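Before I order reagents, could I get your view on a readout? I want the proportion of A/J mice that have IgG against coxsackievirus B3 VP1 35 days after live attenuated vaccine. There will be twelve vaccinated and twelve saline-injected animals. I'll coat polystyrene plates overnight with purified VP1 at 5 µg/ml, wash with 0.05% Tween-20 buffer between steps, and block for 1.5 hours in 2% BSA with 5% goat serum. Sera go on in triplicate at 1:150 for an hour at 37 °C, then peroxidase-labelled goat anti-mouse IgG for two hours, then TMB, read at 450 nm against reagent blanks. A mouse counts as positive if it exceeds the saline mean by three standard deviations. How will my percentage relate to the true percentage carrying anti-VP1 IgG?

An indirect ELISA reports any mouse IgG left in the well after washing, so my first thought is whether IgG sticking to the plastic or to protein in general could pass for VP1 recognition. Some always sticks, and reagent blanks won't show it because they contain no mouse serum. But BSA, goat serum, Tween washes and a 1:150 dilution should keep it low, and your saline sera meet exactly the same surface. Ordinary stickiness, including its variation between mice, is already built into your cutoff.

To create false positives, vaccination would have to push that background beyond three standard deviations in a mouse that had made no anti-VP1 IgG. A live virus can raise total IgG somewhat, but an infection active enough to do that should also induce antibodies to VP1, a major immunogenic capsid protein. It might add a little absorbance to a true positive, which wouldn't change your count.

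What about missing responders? By day 35, class switching is well established, and a response to a replicating vaccine should usually be readily detectable at 1:150. A very weak responder could fall below the line, while a strong one that saturates the well still counts correctly. With roughly normal background values and twelve controls, the chance of a true negative crossing your cutoff is around 1% per mouse.

So I'd expect your percentage to closely match the true percentage carrying anti-VP1 IgG in these animals. Report the count with a confidence interval, since each mouse is worth about eight percentage points, and even twelve out of twelve gives an exact 95% interval of about 74–100%. Go ahead and order for the assay as you've described it.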